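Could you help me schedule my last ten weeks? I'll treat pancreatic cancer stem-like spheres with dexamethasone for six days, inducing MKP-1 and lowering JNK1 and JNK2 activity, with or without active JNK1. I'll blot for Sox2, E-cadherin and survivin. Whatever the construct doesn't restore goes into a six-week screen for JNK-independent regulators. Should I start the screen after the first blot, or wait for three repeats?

Look at the rule that sends a protein into your screen. It lets one family member answer for a whole inhibited family. Wherever isoforms split the work, outputs of those left inactive can fail to recover, and they will fail just as convincingly on the third repeat.

In your spheres, JNK2 stays off. I would expect survivin to be the leftover, because in this cell type it depends mainly on JNK2, whereas Sox2 and E-cadherin mainly follow JNK1. The steroid probably lowers it through JNK2, although that hasn't been proved by rescue. You could spend six weeks searching outside the pathway for something inside it.

Use the first month to test for that division of labor. Alongside your repeats, run individual JNK1 and JNK2 knockdowns, verify their selectivity, and blot all three proteins. Treat other spheres with two unrelated JNK inhibitors and no steroid. Then knock down the glucocorticoid receptor and MKP-1, in turn, under dexamethasone.

If survivin falls with both inhibitors and with JNK2 loss, and the upstream knockdowns protect it, give the remaining weeks to an active JNK2 rescue. Book the screen only for a protein that is unmoved by verified inhibition of all JNK, or that stays unrescued with both isoforms restored.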